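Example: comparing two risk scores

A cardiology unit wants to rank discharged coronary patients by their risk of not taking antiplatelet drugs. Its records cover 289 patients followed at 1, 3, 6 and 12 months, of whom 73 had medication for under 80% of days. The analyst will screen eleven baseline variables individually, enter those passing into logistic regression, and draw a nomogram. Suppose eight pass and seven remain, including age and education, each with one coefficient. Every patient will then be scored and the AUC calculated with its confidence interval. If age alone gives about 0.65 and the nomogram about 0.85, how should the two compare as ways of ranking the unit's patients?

The nomogram should rank the unit's patients substantially better. Given one non-adherent and one adherent patient, it assigns the higher risk to the non-adherent one about 85% of the time, against 65% for age alone.

The model was fitted and scored on the same people, so could chance patterns explain its lead? They would have to account for most of a 0.20 gap. With 73 events, eleven candidates and seven simple coefficients, the optimism is likely to be roughly 0.02 to 0.04. Eight of eleven variables passed screening, far more than chance would supply, so there was little picking of lucky predictors. Sampling uncertainty is also modest, with a 95% interval of roughly 0.05 either side of the nomogram's AUC.

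Bootstrapping the whole procedure, including screening, would probably give a corrected AUC in the low 0.80s, still well above age. The unit should use the nomogram to decide which patients get adherence support first.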